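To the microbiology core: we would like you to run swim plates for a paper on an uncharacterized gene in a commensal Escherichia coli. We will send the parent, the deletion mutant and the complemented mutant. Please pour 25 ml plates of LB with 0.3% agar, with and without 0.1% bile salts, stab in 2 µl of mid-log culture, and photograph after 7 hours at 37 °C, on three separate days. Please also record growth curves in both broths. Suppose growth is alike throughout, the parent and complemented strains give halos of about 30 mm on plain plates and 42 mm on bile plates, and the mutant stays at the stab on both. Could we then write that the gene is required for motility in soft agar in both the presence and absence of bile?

A halo reflects growth as well as swimming, so my first concern is that the mutant could stay at the stab because it grows poorly or is sensitive to bile. But growth is stipulated to be alike in both broths, and a subtle difference would hardly erase a 30 or 42 mm halo. Could a polar effect or a second mutation be responsible? Flagellar expression is easily altered during strain construction in E. coli, but restoring the gene restores the full halo in both media, which ties the defect to the gene itself.

Next I wonder about the plates. Soft agar is sensitive to water content, and bile salts might change its physical properties, so the increase from 30 to 42 mm need not mean faster swimming. The proposed sentence makes no claim about that increase, however. It rests on comparing strains within each medium, with a fixed plate volume and three separate days to cover ordinary variation.

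Does the failure on plain plates make the bile result empty? It would prevent a claim that the gene mediates a response to bile, since there is no baseline movement to stimulate. Yet bile could have bypassed the defect, and these plates would show that it does not, which is all the sentence says.

Finally, spreading requires chemotaxis as well as working flagella, so I could not tell whether assembly, rotation or steering had failed. The words "motility in soft agar" describe the measured phenotype without choosing among them. A longer incubation might reveal slight spreading or suppressor flares, but that would not undo so large a difference at seven hours.

I am confident that the design supports the wording. With those results, yes, you could write that the gene is required for motility in soft agar in both the presence and absence of bile.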